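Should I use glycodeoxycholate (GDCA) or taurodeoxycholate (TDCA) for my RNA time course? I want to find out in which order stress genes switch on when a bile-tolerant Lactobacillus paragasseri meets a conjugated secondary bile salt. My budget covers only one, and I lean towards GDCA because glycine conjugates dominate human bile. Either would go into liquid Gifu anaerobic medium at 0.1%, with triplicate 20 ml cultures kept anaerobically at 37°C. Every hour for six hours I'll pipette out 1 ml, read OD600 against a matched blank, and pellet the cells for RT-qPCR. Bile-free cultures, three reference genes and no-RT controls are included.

Suppose GDCA produced a neat sequence, with some genes rising early and others after three or four hours. Ordinary growth-phase changes would be exposed by the bile-free cultures, genomic DNA by the no-RT controls, and a single unstable normaliser by the other two reference genes. Removing 6 or 7 ml from each culture is tolerable when controls are sampled alike. None of these, however, establishes that the bile exposure stayed constant.

Lactobacilli ferment the sugar in Gifu medium and lower its pH. Glycine conjugates have a pKa of roughly 4 to 5, so acidification increasingly converts GDCA to its protonated form, which enters cells more readily and is poorly soluble. Bile salt hydrolase, common in this group and often more active on glycine conjugates, can also release deoxycholate, which precipitates under even mildly acidic conditions. A late wave of transcription could then mark a change in the chemical challenge, although it would look like the next step of a regulatory programme.

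A flat or fading response would be equally ambiguous, since the bile salt might have left solution. Precipitate would also raise OD600, making inhibited cultures appear to grow, and would collect with the cell pellet. An uninoculated matched blank would neither acidify nor deconjugate, so it could not correct this. The extent within six hours depends on inoculum and strain, but the risk bears directly on the order being sought.

TDCA has a sulfonate group that remains ionised throughout the pH range of the culture. It is a physiological conjugated secondary bile salt, so it answers the question despite being less abundant in humans. It can still be deconjugated by some strains, which leaves a smaller risk.

Buy TDCA. Before the full experiment, run one culture for six hours and inspect it microscopically for precipitate. If it stays free of deposits, proceed as planned. If deposits appear, concentrate sampling before their onset and restrict the claimed gene order to that interval.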